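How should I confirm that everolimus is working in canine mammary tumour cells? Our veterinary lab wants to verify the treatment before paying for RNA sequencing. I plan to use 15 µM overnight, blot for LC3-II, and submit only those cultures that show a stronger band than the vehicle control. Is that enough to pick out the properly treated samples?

No, that filter could discard properly treated cultures. Autophagy destroys LC3-II as well as producing it, and an active mTOR inhibitor can lower the band. This is known for 40 µM temsirolimus at 9–16 hours in human RCC4 renal carcinoma cells, probably through faster autophagosome clearance. For everolimus in dog cells, it is a risk to check, whatever their basal autophagy.

Run vehicle and a trusted everolimus batch at your exact dose and time, each with and without a short chloroquine treatment, such as the last 2 hours. Blot for LC3-II, phospho-S6 and total S6, using antibodies that recognise the canine proteins. Judge S6 phosphorylation without chloroquine, which can partly restore it. If it persists, sort out the drug and dosing first.

Then set your LC3-II limits from at least three runs without chloroquine. Keep requiring a rise if that is what the trusted batch reproducibly gives, and require a fall if it gives a fall. Submit cultures that are within those limits and have lost phospho-S6 with total S6 unchanged.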